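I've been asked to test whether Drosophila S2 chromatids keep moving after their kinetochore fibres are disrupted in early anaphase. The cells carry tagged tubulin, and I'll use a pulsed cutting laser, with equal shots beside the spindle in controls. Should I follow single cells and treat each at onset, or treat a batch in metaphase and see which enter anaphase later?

General light damage is the obvious worry, but the control shots will account for it.

What makes me pause is having to hit a brief stage with a treatment started on cue. If the effect develops slowly, the stage passes first and the treatment seems useless. That happens with MG132 in these very cells. Added at onset, it misses by roughly 30–60 minutes, probably through slow uptake, so people dose a metaphase cohort and select cells afterwards.

That trap requires a delay between applying a treatment and its taking effect. My laser severs the fibre as I fire, so there is no such delay. Cutting in metaphase would only give fibres time to repair.

I'll follow single cells, cut just after the sisters separate, and keep filming, comparing chromatid speeds with those in the control cells.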